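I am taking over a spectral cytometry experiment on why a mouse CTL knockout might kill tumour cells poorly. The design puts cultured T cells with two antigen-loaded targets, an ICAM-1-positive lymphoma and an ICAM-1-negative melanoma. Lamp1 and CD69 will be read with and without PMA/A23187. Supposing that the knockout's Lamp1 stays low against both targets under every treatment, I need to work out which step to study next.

The standard move would be to blame the granules, but neither the drugs nor the second target rules out contact. PMA/A23187 gives these cells strong CD69 and only modest Lamp1, and a robust response to ICAM-bearing targets still takes antigen and LFA-1. Against ICAM-1-negative mouse melanoma, release withstands LFA-1 blockade but still requires talin.

Why would talin matter there? My best guess is that other integrins fill in for LFA-1. A low response to both targets could then come from one adhesion defect.

I cannot borrow another lab's drug response, since their results conflict. I will run both genotypes with medium, drugs, each target, and drugs plus each target, all with anti-LFA-1 or isotype. If controls approach their ceiling with drugs alone and the knockout does not, I will turn to granules.

If targets add much more, I will label the partners differently and divide double-positive events by all T cell events for each tumour line. With normal conjugates, I will examine local signalling, integrin pulling, delivery and fusion. With fewer, I will start on adhesion.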